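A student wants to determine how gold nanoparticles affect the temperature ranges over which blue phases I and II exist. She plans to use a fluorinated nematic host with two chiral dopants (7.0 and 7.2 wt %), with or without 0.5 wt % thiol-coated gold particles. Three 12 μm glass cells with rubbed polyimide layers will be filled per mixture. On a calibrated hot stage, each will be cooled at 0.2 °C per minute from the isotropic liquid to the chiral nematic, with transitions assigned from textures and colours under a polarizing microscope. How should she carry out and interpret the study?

The obvious approach is to record the temperatures at which blue phase II appears, changes to blue phase I, and gives way to the chiral nematic. She would then compare the widths of the two intervals across the three cells per mixture, and read a wider interval with gold as stabilisation of that phase.

What could undo this is that every measurement is made on cooling. These transitions are first order, and converting blue phase I to the chiral nematic requires nucleating a different structure and dismantling a lattice of defect lines. Blue phase I therefore readily supercools, sometimes by several degrees even at slow rates. Equilibrium blue phase ranges are often only about a degree or two, so the error can be as large as the quantity being measured. Nor need it cancel between mixtures. Particles gathering in the defect lines could delay the transition, while aggregates could nucleate it earlier. Identical cells and a calibrated stage cannot separate these kinetic effects from a change in stability.

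She should keep the cooling runs, but also heat each cell from a fully developed chiral nematic at the same rate, recording each boundary in both directions. Where the values differ, she should hold the sample at temperatures within the gap, ideally with both phases present, and see which grows. Repeating at a slower rate will expose further lag. Each gold mixture should be compared with the particle-free host of the same dopant composition, with ranges referred to its own clearing point.

Cooling alone thus gives the ranges over which the phases persist under that protocol, and will probably overstate the stable range of blue phase I. She can claim thermodynamic stabilisation if the widening survives heating and isothermal holds and exceeds the scatter between cells. Widening seen only on cooling indicates enhanced supercooling.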